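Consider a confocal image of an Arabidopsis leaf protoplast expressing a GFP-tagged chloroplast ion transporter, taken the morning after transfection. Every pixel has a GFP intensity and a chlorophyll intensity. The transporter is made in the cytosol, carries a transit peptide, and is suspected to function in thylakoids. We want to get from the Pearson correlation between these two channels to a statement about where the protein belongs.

Imported protein crosses the envelope before it reaches thylakoids. For a protein traveling through the stroma, the GFP image is therefore approximately G = fT + (1 − f)S, where T and S are the thylakoid and stromal patterns and f is the fraction delivered.

Chlorophyll reports T. Small f gives a correlation near zero, whereas large f gives roughly 0.7. The coefficient thus reflects how far delivery has progressed.

In darkness, import continues while delivery can stall, possibly because the proton motive force is weaker. A customary dark night can consequently leave f small, making a thylakoid protein indistinguishable from a stromal resident.

It follows that we must vary light. Incubate halves of one transfection in W5 at 22 °C for 12 hours, one dark and one under growth lights, coinciding with the donors' day. Compare about 16 cells from each. A soluble marker checks that S stays distinct from chlorophyll, and an inner envelope marker tests for the compartment our equation omits.

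If only the fusion shifts onto chlorophyll, use the illuminated result. This dependence has little documentation across proteins, and if the halves agree, either serves.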